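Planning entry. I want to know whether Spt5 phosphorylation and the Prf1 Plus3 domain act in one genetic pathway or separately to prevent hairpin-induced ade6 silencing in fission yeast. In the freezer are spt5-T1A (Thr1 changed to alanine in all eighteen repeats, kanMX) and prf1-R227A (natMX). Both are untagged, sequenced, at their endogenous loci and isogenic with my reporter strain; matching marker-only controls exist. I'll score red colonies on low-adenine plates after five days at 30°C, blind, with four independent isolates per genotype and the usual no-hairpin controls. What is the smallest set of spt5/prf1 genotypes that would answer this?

The comparison I need is whether losing Plus3 function still increases silencing once Spt5 can no longer be phosphorylated at Thr1. That suggests wild type, each single mutant and the double, unless something about these alleles demands extra reference strains.

Repeat number would be one such thing. If T1A had been built on a shortened C-terminal domain, I would need an equally short phosphorylatable version to separate truncation from substitution. Mine retains all eighteen repeats, so full-length spt5 is the right comparator. Neither protein is tagged, and although a cassette could disturb expression at either locus, I can use the marker-only alleles wherever a locus is wild type. Every strain then carries both kanMX and natMX without adding a genotype.

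Would a phosphomimetic or a prf1 deletion sharpen the answer? Glutamate is an imperfect stand-in for phosphothreonine, and deleting prf1 removes functions outside Plus3, so both introduce new ambiguities. R227A may retain some activity, which limits how strongly I can interpret enhancement in general. But T1A removes the Thr1 phosphate entirely, so if Plus3 acts only by reading that mark, R227A should have nothing further to take away. My conclusion will concern Thr1 specifically.

Then there is the colour assay. Silencing is heritable once established, so a single founder could mislead me, but four independent isolates should expose that, and the no-hairpin controls cover pigment changes unrelated to the hairpin. A nearly all-red single mutant would leave no room for enhancement, and a silent result in both singles and the double would be uninformative. Either would be apparent on these same plates, so neither justifies more strains in advance.

I'll use four marker-matched genotypes: wild type, spt5-T1A, prf1-R227A and the double. If both singles raise the red fraction and the double matches the stronger one below saturation, I'll read that as one pathway. A clearly redder double will indicate at least partly separate contributions. I'm confident this is the smallest useful set, and I can start the crosses.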